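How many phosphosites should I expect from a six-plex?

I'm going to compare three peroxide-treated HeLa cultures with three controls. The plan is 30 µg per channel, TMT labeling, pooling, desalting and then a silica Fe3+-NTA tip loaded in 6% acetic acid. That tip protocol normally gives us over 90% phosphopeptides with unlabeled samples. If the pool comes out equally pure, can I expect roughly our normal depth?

What stands out is that your peptides will already carry TMT when they reach the tip. Labeled phosphopeptides can end up in the Fe3+-NTA flow-through, so you could get your 90% purity and still see fewer sites. Purity only counts what came off in the elution. Your treated/control ratios can look normal as well, since all six channels share the loss.

Put a number on it using spare lysate. Label half the digest, mock-label half, and load matched amounts of both in 6% and in 0.5% acetic acid. For the 0.5% load, which is the first fix I'd try, equilibrate with that acid at pH 3.0. Wash with 1% trifluoroacetic acid in 80% acetonitrile, follow with 0.5% acetic acid, elute in 200 mM ammonium dihydrogen phosphate, and desalt.

Enrich the flow-throughs and washes again, and compare the fraction of phosphopeptide signal each condition let go. Site counts won't isolate the loss, since labeling changes them anyway.

Stay with 6% if little labeled material escapes. Move to 0.5% if it loses less and is pure enough.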